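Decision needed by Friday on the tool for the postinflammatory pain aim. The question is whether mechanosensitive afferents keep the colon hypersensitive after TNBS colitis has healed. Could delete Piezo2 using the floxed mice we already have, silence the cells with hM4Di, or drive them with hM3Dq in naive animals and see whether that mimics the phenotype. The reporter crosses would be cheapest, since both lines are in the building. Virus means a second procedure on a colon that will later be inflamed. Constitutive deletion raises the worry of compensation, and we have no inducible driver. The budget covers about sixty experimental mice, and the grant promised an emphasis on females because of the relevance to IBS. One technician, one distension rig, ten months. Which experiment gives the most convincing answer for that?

Silence the afferents with hM4Di after the colitis has healed. It is the only option that tests whether their activity maintains established hypersensitivity. Piezo2 deletion confounds initiation with maintenance and invites compensation, while hM3Dq shows only that the cells can produce pain. If your driver is Piezo2-Cre, the hM3Dq cross is also unsafe in females, where ordinary CNO doses can kill and even very low or intrathecal doses can cause labored breathing. Restricting hM3Dq to colonic afferents with virus spares breathing, but may sensitize only males.

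Use the hM4Di reporter cross, provided the driver is largely restricted to sensory neurons. It spares the colon a procedure, and the cells stay functionally normal until you dose. It will silence afferents beyond the colon, so word the conclusion accordingly. If the driver also labels epithelium or central neurons, as Piezo2-Cre does, use intrathecal AAV9 with a neuronal promoter and Cre-dependent hM4Di, which also leaves the colon untouched.

Spend twelve mice on a pilot confirming that hypersensitivity persists in your strain and that hM4Di really inhibits these afferents, ideally by nerve recording. Silencing is the main risk, and a negative result means little without that check. Put the other 48 into four groups of twelve: TNBS or vehicle enema, each with hM4Di or receptor-negative littermates. Load the TNBS groups slightly more heavily if the pilot shows losses. I'd use all females, since sixty mice won't power a sex comparison, unless the grant also commits you to males.

At about four weeks after TNBS, record visceromotor responses at 15, 30, 45 and 60 mmHg. Test each mouse blind with vehicle and with CNO (1 to 3 mg/kg, 30 minutes beforehand), in balanced order three days apart. Confirm healing by histology and myeloperoxidase, and check motor function and breathing. The convincing result is that CNO removes the excess response in post-TNBS mice, with a smaller effect in uninflamed mice and none in receptor-negative ones. Compare proportional as well as absolute changes, to distinguish reversal from general analgesia.

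Set up breeders now, pilot in months three to five, and run staggered cohorts of twelve through month nine. If hM4Di fails the pilot, fall back on intrathecal AAV-Cre in your floxed Piezo2 mice after healing, which gives adult deletion without an inducible driver. Keep the uninflamed controls, since Piezo2 loss may lower baseline colonic sensitivity in females.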